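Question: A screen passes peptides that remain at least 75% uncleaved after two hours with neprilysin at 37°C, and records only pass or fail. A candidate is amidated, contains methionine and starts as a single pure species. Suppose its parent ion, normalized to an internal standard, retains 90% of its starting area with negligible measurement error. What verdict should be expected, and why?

Model answer: One molecular form is being used to estimate a total, so material converted to other forms will be overlooked. In the same way, primers matching one version of a bacterial gene leave a divergent version unread.

Here, oxidized full-length peptide is uncleaved but invisible. It can approach half the total in such incubations, and a no-enzyme control may not reproduce it, so an exact percentage would require adding its ions.

To change a verdict, though, the omission must push a passing peptide below the threshold. This candidate clears 75% on its parent alone, and counting oxidized chains could only raise its 90%. It passes, with no further measurement needed.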